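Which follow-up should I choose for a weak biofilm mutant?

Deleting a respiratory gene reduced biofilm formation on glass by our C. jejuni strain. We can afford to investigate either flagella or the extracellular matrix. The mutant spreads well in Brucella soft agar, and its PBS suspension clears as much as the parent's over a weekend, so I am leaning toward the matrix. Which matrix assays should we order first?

Hold the order, because neither observation excludes flagella. Partly impaired cells can autoagglutinate normally in PBS or unsupplemented Mueller-Hinton (MH) broth and still show a defect in MH containing 0.002% Tween-20. A weekend also gives slow clumpers time to finish. You could spend your budget on the matrix after dismissing the real cause.

Run this before choosing:

1. Scrape overnight MH plates into MH broth. Take the parent, an aflagellate strain and, if possible, three separately derived mutants, in case one has undergone phase variation.
2. Set each to OD600 1.0 in three glass tubes, with 10 µL of 1% Tween-20 in each 5 mL. This is the essential change. Include PBS and broth-only sets for comparison.
3. Remove 1 mL from the top right away and record its OD600 against matching medium as A.
4. Stand the tubes in room air at room temperature without moving them.
5. At 24 hours, carefully read the top 1 mL as B. Percent autoagglutination is 100 × (A − B) / A. Base your decision on this time point.
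6. Sample once more at 48 hours to see whether the mutant catches up. If both strains were already clear at 24, try earlier times using separate tubes.
7. Lock in the conditions, confirm with fresh cultures, and include every medium in your report.

Repeat the swimming test in 0.4% MH agar as well, since a mutant that swims poorly there can match or outswim its parent in Brucella agar.

If the mutant settles less than the parent but more than the aflagellate strain, pursue flagella and check that complementation restores settling. If it matches the parent, count flagella by electron microscopy before moving on, as the Tween recipe is not established for mutants in general. Normal counts, swimming and settling together would make the matrix a reasonable next investment.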